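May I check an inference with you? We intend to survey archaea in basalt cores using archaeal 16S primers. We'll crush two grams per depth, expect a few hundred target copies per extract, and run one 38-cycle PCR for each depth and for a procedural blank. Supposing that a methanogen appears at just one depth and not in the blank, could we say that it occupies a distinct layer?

Both halves of that claim, that it is real and that it is localised, rest on presence or absence in unrepeated reactions near the detection limit. A trace ingredient shared by all the tubes can give exactly this pattern. If there is less than a molecule per portion, an occasional tube gets one and the others get none.

Your layer could thus be the tube that received a stray template, with the blank among those that didn't. Minor bacterial contaminants in reagents routinely behave this way. Whether your reagents carry templates for archaeal primers needs testing, but one negative blank won't establish that the methanogen came from rock.

Divide the blank extract among about five PCRs and sequence them separately. If a dominant contaminant runs through them, use it as a ruler, taking whichever of the five main contaminants is most abundant at the depth in question. A methanogen exceeding it can be accepted. One under about a fifth of it can't be told from background, and one in between is likely only if all blanks lack it. Treat that fraction as provisional, and move it to where sporadic taxa start multiplying steeply in your replicates.

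You may well find no such ruler with these primers. In that event, run replicate PCRs from that depth and the adjacent ones, and propose a layer only if the methanogen recurs at that depth specifically and the controls don't account for it.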